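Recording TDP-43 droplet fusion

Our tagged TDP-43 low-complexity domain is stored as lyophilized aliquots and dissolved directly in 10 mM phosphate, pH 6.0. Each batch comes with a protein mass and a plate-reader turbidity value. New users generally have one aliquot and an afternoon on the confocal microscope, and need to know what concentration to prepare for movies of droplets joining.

1. Use about 40 μM if you have one attempt. Extra protein raises the equilibrium droplet volume, but at around 100 μM growth can stall at submicron droplets that only stick.
2. If material allows, work upward in twofold steps from the lowest concentration giving droplets. The suggested value rests on limited observations of one construct, so recheck whenever salt, pH, construct or preparation changes.
3. Match the final pH, because more powder carries more residual purification acid.
4. Image at equal ages, and choose micron-sized droplets whose contacts usually merge. Turbidity depends on both size and number, so the cloudiest well may never fuse.
5. Dilute a clear-looking or stalled concentrated sample with the same buffer and watch for several minutes. It may be far above saturation, and can turn cloudier as its droplets enlarge. Fusion may need further dilution.
6. If additives are allowed, try 20 ng/μL yeast RNA, which can restore fusion at 100 μM protein.
7. Follow thioflavin T fluorescence and film during its lag phase. Failure to fuse does not by itself establish aggregation.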